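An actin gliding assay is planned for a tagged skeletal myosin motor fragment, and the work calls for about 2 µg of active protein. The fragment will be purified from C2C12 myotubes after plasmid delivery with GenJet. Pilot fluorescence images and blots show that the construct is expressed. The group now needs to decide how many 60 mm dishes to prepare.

Useful motor comes from cells that both receive plasmid and become myotubes. As a planning approximation:

Active yield = dishes × myotube mass per dish × recovered motor per unit mass × active fraction.

The manufacturer's suspension transfection shrinks the second factor by hindering differentiation. Transfecting after fusion shrinks the third through poor delivery. Because the factors multiply, either loss undermines the whole preparation.

It follows that DNA should enter attached myoblasts just before they differentiate. At about 95% confluence, replace their medium with 500 µL serum-free DMEM. Add 5 µg DNA and 20 µL GenJet, previously complexed for 15 minutes in another 500 µL. After 20 minutes at 37°C, supply 5 mL growth medium. Rinse 3.5 hours later, change to differentiation medium with 2% horse serum and 1 µM insulin, and feed daily until day 7.

Budget roughly 0.25 µg purified motor per dish, with perhaps half active. The requirement is then 2 ÷ (0.25 × 0.5) = 16 dishes. Yields vary widely and are thinly documented, so measure your own, and allow extra for losses when pelleting inactive motors with actin and ATP.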